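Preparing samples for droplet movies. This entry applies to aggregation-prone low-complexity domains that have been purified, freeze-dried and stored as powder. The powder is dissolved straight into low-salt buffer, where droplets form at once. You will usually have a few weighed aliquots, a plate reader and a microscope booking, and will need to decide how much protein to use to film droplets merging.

Start at a modest concentration, because extra protein can stall droplets while they are tiny.

1. Screen twofold steps upward from the lowest concentration giving droplets, since the fusion window can be narrow.
2. Match final pH and sample age, because powder carries acid and droplets change over time.
3. Choose by size and the fraction of contacts that merge. Turbidity misleads, since it can be low far above saturation.
4. Dilute clear or stalled concentrated samples with the same buffer, as droplets may enlarge and cloudiness rise within minutes.

Evidence for this behavior is limited, so screen each new preparation.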